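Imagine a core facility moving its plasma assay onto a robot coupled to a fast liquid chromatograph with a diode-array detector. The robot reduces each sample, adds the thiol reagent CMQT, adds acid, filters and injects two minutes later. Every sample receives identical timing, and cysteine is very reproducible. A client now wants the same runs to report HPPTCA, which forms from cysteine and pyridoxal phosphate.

A report from that program would say that HPPTCA is scarce or undetectable, even in plasma containing plenty. Two minutes after acidification, almost none of it carries a label. Its sulfur sits in a ring that acid probably opens, and surplus CMQT captures it over roughly five hours. Identical timing cannot rescue a peak that has barely formed, and good cysteine precision tells you only about the fast reaction.

So program two passes. In the first, take all samples and calibrators through acid addition, seal the plate and park it at room temperature for five hours. Keep the cooling off, and allow no neutralization or reagent removal. In the second, filter and inject. The finished signal should persist for at least 48 hours.

Those times come from a single laboratory, and a robot may change the temperature, acidity or reagent excess. Sample one preparation hourly and again the next day, then set the delay to reach the flat part of that curve. Faster chromatography does nothing to shorten the reaction.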